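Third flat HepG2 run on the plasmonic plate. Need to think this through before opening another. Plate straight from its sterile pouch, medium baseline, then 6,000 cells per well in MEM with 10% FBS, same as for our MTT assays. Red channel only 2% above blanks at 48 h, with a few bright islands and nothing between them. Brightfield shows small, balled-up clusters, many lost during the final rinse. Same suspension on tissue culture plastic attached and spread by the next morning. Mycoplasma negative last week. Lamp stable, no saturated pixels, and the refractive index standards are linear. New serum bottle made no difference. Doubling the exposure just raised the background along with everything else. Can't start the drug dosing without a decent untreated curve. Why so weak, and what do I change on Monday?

My best bet is poor attachment, because you're seeding onto an uncoated sensor, and serum alone may not be enough. The same cells spread on plastic and the optics check out. The plate only senses material right at its surface, so loose clusters barely register and longer exposure can't help.

For Monday:

1. Check the pouch for any existing coating, then compare uncoated, polyethyleneimine (PEI), collagen and fibronectin (10 µg/mL) wells on one plate, with plastic alongside. PEI's positive charge can help cells spread on gold, but results vary between labs, so check signal and viability with HepG2.
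2. Apply PEI at 100 µg/mL for two hours at 37 °C, then rinse twice with sterile water, since free PEI is toxic. Apply collagen I at 50 µg/mL in 20 mM acetic acid for an hour at room temperature. Rinse three times with PBS, keeping it a thin film. Coat the blanks too, and take the medium baseline afterwards.
3. Try 6,000, 20,000 and 30,000 cells per well, assuming 96 wells. Your MTT density may give too little coverage even once they stick. Disperse to single cells and leave the plate level for 20 minutes before incubating.
4. Skip the final rinse if possible, or read before and after a gentle half-volume exchange.

On Tuesday, spreading only in coated wells confirms the cause. If they're spread but the signal is weak at every density, check the readout with the manufacturer. If they're still balled up, try poly-D-lysine under the collagen and ask about plasma treatment.

Dosing can start once a condition gives a reproducible rise well clear of coated blanks. If you choose PEI, keep a few collagen wells to check it isn't masking drug effects.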